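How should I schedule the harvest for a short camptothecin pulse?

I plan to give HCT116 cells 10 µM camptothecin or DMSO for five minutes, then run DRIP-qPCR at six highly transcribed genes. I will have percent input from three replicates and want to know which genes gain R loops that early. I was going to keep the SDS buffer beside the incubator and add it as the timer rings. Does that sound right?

Best answer: Give the cells 15 minutes without drug before the SDS goes on. After this pulse, immediate lysis leaves DRIP blind to transient gains, the ones that are gone after an hour of treatment, and it weakens the persistent ones. That is known at selected human loci and isn't established genome-wide, but it is enough to make a negative result at your genes unreliable.

When the timer rings, remove the medium, wash with PBS and add drug-free medium. Leave the dishes for 15 minutes, for which 37°C is sensible, then lyse in 0.5% SDS with 62.5 µg/ml proteinase K. Handle the DMSO dishes identically.

Camptothecin traps topoisomerase I on nicked DNA. SDS makes those nicks permanent, whereas the wait lets them reseal. Open nicks probably destabilize nearby hybrids during extraction, although that connection is unproven.

Hybrids could also grow during washout, so don't present your enrichment as its exact size at minute five. Put the wait in your schedule and report the condition as a five-minute pulse plus 15 minutes of recovery.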